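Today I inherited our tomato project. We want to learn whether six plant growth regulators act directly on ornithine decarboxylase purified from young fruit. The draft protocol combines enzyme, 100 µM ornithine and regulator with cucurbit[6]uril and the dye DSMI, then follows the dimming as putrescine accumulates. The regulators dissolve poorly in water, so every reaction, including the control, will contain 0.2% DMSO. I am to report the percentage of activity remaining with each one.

My first concern is whether there will be any fluorescence to lose. DMSO occupies the same host as the dye, and about 0.056% halves the signal. At 0.2%, I estimate 1/(1 + 0.2/0.056), or about a fifth, before any putrescine forms. Giving the control equal solvent just makes it equally dim.

Aqueous stocks are out, so I will incubate the enzyme separately, transfer timed samples into the reporter and read them straight away. Reaching 0.005% DMSO takes at least 0.2/0.005 = 40-fold dilution, or 5 µL in a final 200 µL. That target is thinly supported, so I will first try a DMSO series on the complex, with and without saturating putrescine, and on dye alone.

Even complete conversion would leave me only 2.5 µM product. Standards with matching ornithine and solvent will tell me what enzyme amount and incubation time I need.

Before calculating percentages, I want enzyme-free vehicle wells to resemble solvent-free ones in both brightness and response to putrescine. Each regulator also gets an enzyme-free test, in case it binds the host.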